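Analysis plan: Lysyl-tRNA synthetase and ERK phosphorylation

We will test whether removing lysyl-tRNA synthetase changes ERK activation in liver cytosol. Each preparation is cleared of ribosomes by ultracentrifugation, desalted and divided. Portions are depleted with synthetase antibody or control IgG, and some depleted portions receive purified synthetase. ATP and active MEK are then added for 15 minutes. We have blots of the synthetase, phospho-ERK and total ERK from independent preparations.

The usual analysis compares fractional phosphorylation between depleted and control samples and attributes the difference to the missing protein. Its weakness, when living cells lose a synthetase for days, is that reduced translation may cause the difference. Normal phospho-eIF2α and REDD1 blots cannot exclude that. Such experiments need a direct synthesis measurement and, if synthesis falls, inhibitor controls of matching depth and duration.

Our depletion takes place in cytosol from which the ribosomes have already been removed. None of the portions is making protein, so they cannot differ in translation. We will therefore use the ordinary comparison, without metabolic labeling or inhibitor arms.

1. We will quantify bands within the linear range of detection and subtract local background, since saturated bands would compress differences.

2. We will express the remaining synthetase relative to the IgG portion, and check that the add-back restores approximately the starting amount.

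3. We will divide phospho-ERK by total ERK and report both signals alongside the ratio. The total will reveal whether the beads removed ERK itself.

4. We will compare log ratios between depleted and IgG portions within each preparation. We will report the mean paired difference as a fold change with a 95% confidence interval, counting each independent preparation as one replicate.

5. We will compare add-back and depleted portions in the same way, to test whether the synthetase alone reverses any change.

A change that is reversed by purified enzyme will support a role for the synthetase in ERK phosphorylation in this extract, independent of protein synthesis. Failure to rescue will lead us to check for a co-depleted partner or an inactive enzyme preparation. Our conclusions will be limited to the cell-free system.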